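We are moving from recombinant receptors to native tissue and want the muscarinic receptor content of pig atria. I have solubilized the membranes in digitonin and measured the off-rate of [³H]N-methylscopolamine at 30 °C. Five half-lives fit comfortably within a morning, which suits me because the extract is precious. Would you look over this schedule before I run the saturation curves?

Spend some extract on a full time course first, because the off-rate can miss a slower process. With digitonin-solubilized M2 from Sf9 cells at 30 °C, this ligand overshoots at about 20 minutes and settles to a nonzero level between 9 and 21 hours, apparently through a shift toward lower affinity. That preparation needs about 15 hours, and a morning's incubation overestimates binding. Your atrial extract needs its own timing.

Use concentrations below, near, and above Kd. Take frequent samples for an hour, then sample at 3, 6, 9, 15, and 21 hours, even if binding seems to level off early. If it falls, look at where it ends. A steady plateau favors redistribution, while unending loss suggests inactivation. Choose a time that is on the plateau at every concentration, and check the endpoints against an independent saturation curve.

Atrial extracts also suffer real damage, so expect to lose about a fifth of binding by 30 hours at 30 °C, and more at 37 °C. If the decline is ambiguous, add saturating radioligand late to test whether the missing binding returns.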